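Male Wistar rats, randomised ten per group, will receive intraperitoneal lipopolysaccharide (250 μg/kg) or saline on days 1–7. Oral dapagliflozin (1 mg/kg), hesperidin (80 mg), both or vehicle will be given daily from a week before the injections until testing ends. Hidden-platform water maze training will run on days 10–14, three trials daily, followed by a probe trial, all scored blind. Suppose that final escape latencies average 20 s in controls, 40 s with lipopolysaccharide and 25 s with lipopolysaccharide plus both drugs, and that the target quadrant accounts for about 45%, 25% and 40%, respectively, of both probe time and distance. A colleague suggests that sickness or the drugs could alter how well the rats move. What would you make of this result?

If I called this a memory effect and turned out to be wrong, where would the mistake have entered? Saline and vehicle controls wouldn't reveal that escape latency depends on swimming speed as well as knowledge of the platform. A rat taking the same route at half the speed would need 40 s instead of 20 s. That is a large impairment, though, and training starts three days after the last injection. Acute sickness at this dose generally fades within a day or two, and repeated dosing produces tolerance. Some residual weight loss, or fluid loss from dapagliflozin, is plausible, but halved swimming speed is not.

The probe gives me a firmer check. A slow rat that remembers the location covers less water but still concentrates its path in the right quadrant. Floating could distort the share of time, but it adds almost no distance. Here the lipopolysaccharide group puts only 25% of its distance in the target quadrant, which is chance, against 45% for controls and 40% with treatment. Making rats faster or slower wouldn't remove and then restore that preference.

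Could the rats instead be swimming normally but hugging the wall through anxiety? That could lower both probe measures, but to explain the whole deficit it would have to dominate their behaviour after five days of training, at least a week after the last injection. I think that is unlikely, and it would be obvious in the existing tracks, which also provide swimming speed.

I would read the result as impaired spatial learning and memory after lipopolysaccharide, largely prevented by the combined treatment, which recovers about three-quarters of the deficit in both latency and quadrant preference. Altered movement might contribute a little to the latencies, but it doesn't explain where the rats searched.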